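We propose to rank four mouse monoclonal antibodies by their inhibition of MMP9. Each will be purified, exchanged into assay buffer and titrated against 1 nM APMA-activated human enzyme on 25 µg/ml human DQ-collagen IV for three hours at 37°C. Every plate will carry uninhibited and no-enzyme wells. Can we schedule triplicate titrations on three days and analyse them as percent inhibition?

Proteases carried over from culture medium would be the customary objection, but the antibodies are to be purified.

A mixture of species in a cleavage assay also catches my eye, because an enzyme from one animal may fail on a substrate that suits its counterpart, leaving nothing to inhibit. Mouse MMP9 reportedly does this on human DQ-collagen IV, for no known reason, and needs gelatin or peptide instead. For that difficulty to arise, however, the enzyme itself must be the mouse one. Here only the antibodies are murine, and human MMP9 at 1 nM digests this collagen well enough for reproducible titrations.

I support the schedule and the substrate as proposed. Calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)] from each plate's own controls, fit each day's curves separately, and rank the antibodies on the three independent estimates.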